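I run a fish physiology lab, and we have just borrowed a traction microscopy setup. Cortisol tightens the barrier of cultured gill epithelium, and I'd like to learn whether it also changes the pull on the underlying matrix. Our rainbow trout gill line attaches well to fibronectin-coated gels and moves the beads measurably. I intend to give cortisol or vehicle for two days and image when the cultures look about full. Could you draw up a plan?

The most useful change is to replace "about full" with two defined states. Over the last fifth of coverage, control traction in an epithelium can shrink nearly threefold. Should cortisol hold traction at a middle value, it would seem to relax open sheets and strengthen closed ones. Mixing those fields could show nothing, while matching at one coverage would give half the answer. The precedent is slim and involves MEK inhibition in mammalian cells, so treat this as a possibility to test in trout.

1. Set up four arms: vehicle and cortisol at roughly 80% coverage, and both again with no gaps at all. Keep almost sealed fields out of the latter. Add cell pairs only if you also want forces between cells.
2. Try several seeding densities first, so that every arm is ready at the same culture age after the same two days of exposure. Seed more heavily if cortisol slows growth. Include some coverages in between to find where the vehicle baseline shifts.
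3. Run the arms simultaneously, with two or three gels apiece, on at least three independent occasions. Increase this if the pilot varies widely.
4. Note coverage and cells per area in every field. From the traction components, compute T = sqrt(mean(tx² + ty²)) beneath the cells, without altering reconstruction settings.
5. Reduce fields to gel means, then to experiment means. Work out E = ln(T_cortisol / T_vehicle) for each state. Report E_sealed − E_80 with a confidence interval across experiments, which tells you whether the effect depends on coverage.
6. Draw absolute T against coverage for both treatments to learn which one changes. Do the same against density, since less crowding could play a part.

If only vehicle cultures decline, conclude that cortisol-treated sheets lack the fall that accompanies closure. First confirm that their flat response is tightly bounded and above your noise floor. Higher traction in sealed sheets would not by itself show that cortisol boosts contractility.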